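Does a standard dose guarantee a single effect? Yeast geneticists routinely inhibit the protein Hsp104 with guanidine, but on a cool bench that dose can also stall growth, possibly by disturbing sterol production. Blaming Hsp104 would confuse the tool with its target, which is why they should confirm by deleting the gene.

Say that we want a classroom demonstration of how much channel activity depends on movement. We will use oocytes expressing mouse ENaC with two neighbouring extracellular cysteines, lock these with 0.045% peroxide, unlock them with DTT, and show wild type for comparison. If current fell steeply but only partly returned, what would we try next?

We are relying on one chemical to represent one event, so any collateral harm will be read as that event's consequence. Locking corresponds to inhibiting Hsp104, and harm to a separate thiol to the stalled growth. Our class would overestimate the importance of movement. Deleting both cysteines removes both effects, however, so our genetic test must remove one at a time.

Peroxide can shut down much of ENaC's current through just one engineered cysteine, and DTT cannot recover it. Look for that in each single mutant. Then take fresh oocytes and perfuse 1 µM copper sulfate for about 40 seconds, which can lock a pair without inhibiting controls, though each new site needs checking. Use copper for the demonstration if only the double mutant's current falls, stays down during washing, and returns with a minute of 10 mM DTT.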